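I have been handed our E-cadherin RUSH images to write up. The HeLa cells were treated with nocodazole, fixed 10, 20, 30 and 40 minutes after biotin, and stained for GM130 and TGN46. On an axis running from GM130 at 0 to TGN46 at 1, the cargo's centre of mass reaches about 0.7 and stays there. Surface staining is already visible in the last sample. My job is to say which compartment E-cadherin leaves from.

Writing "it exits before the TGN" would mistake an average for a location. The centre of mass is Σfᵢxᵢ, each cargo fraction times its position, so 30% cis plus 70% TGN also reads 0.7. Continued ER export probably keeps refilling the cis side while cargo concentrates in the TGN. Measuring more stacks won't fix that.

Above all, I need a longer chase: at least 60 minutes, with cycloheximide, until the ER is empty but the Golgi is still measurable. I'll add galactosyltransferase staining and see whether cargo matches this trans marker, then passes it.

Next I need immunogold EM at 35 minutes. I'll orient more than 15 stacks by GM130 and score percentage gold in each cisterna and the tubulovesicular TGN, looking for two peaks.

I'll also blot lysate and medium for a soluble furin-site reporter. Mostly intact protein inside and only cleaved protein outside supports passage, although furin also acts beyond the Golgi.

Results differ between labs, so I must check that all three agree in our cells. Today I can report cis-to-trans progression, with TGN passage likely but untested.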